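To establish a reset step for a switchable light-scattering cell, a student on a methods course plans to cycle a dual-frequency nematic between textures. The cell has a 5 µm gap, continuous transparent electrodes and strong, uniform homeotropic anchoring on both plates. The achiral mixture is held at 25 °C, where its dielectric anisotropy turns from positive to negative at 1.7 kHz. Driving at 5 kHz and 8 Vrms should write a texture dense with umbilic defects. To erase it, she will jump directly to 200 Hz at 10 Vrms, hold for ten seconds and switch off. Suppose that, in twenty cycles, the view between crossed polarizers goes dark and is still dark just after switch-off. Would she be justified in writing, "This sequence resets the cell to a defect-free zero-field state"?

What we need to know is whether anything could survive that pulse and still look dark. At 5 kHz the director tilts away from the normal, and umbilics form where the tilt direction winds around a point. Their cores escape along the normal, so they aren't singular. Once the tilt returns to zero, there is nothing left to wind, and opposite umbilics don't have to find each other and annihilate.

Is the erase strong and long enough? At 200 Hz she is more than eightfold below crossover, so the field favours the same alignment as the plates. Taking a rotational viscosity of 0.2 Pa s and an elastic constant of 15 pN, a 5 µm cell relaxes in about 30 ms unaided, and 10 V should shorten that to milliseconds. Ten seconds is hundreds of times even the slower figure. Any slight dielectric warming would raise the crossover, which only helps the erase.

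The abrupt jump deserves a thought, though. The midplane may be nearly horizontal when the torque reverses, and backflow could tip it the wrong way, trapping walls. Could the field squeeze those out of sight? They would be a few tenths of a micron thick, which with ordinary birefringence still gives tens of nanometres of retardation or more. With the tilt directions varying across this texture, they couldn't all lie along a polarizer, so she should see light. They would also broaden within tens of milliseconds of switch-off, so darkness just afterwards counts against them too.

Could something return later? That would need a stored distortion or a competing stable texture. The mixture is achiral, so no preferred twist can sustain localized structures. Strong, uniform anchoring argues against a remembered surface pattern, and continuous electrodes leave no undriven gaps in the active area from which defects could spread. Residual ionic fields should be small after an alternating drive, and slow fields favour the vertical state anyway. At zero field, uniform homeotropic alignment is the elastic minimum, so nothing drives the cell away from it.

Given darkness in all twenty cycles, then, she would be justified in writing that sentence for this cell at 25 °C. She can use the sequence as planned.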